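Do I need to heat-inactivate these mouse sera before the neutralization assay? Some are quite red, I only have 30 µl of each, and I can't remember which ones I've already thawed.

Yes, for a standard neutralization assay I would heat them all at 56°C for 30 minutes, along with the control sera, so that complement does not contribute unevenly. Skip it only if you want to measure complement-dependent activity or must match unheated data.

With 30 µl, take only what you need and dilute it 1:5 or 1:10 in PBS or serum-free medium first. Heat it in capped PCR tubes in a thermocycler with a heated lid, then cool and spin. For example, 6 µl made up to 60 µl gives duplicate 25 µl wells at 1:10, or 1:20 once virus is added. Use about 9 µl in 90 µl if you also need to start a threefold series from that tube.

The red color is hemolysis, which is common in mouse bleeds and usually tolerable. Spin at about 10,000 g for five minutes to remove debris, although the color will stay. Note which samples are red and run serum-only wells on cells for the worst, since toxicity can mimic neutralization. Changing the medium before reading limits hemoglobin interference with luciferase or absorbance.

A few freeze-thaw cycles rarely affect IgG titers much, so use them all. While they are thawed, split the remainder into 5 to 10 µl aliquots, freeze at -80°C, and dot the lid at each future thaw.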